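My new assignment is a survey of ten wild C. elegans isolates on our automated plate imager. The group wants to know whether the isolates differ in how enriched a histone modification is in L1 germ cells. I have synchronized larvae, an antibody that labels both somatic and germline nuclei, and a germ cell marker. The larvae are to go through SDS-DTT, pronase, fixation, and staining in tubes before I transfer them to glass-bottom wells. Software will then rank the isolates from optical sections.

It would be convenient to run the whole rack on one timer, but then I might be ranking antibody access. Strains without any known cuticle problem can be ready in 7 minutes or take 15–30, and the odd one never opens in that window. Nobody knows why, so I cannot guess which isolates will be slow. A short digest would leave those dark, and a long one could shred the others. The imager cannot repair either mistake. I need to watch every tube, which means piloting each isolate and staggering small batches.

I'll start with similar water-washed pellets of roughly 5 µL, and 40 µL at most. Each gets exactly 2 minutes in 200 µL freshly thawed SDS-DTT (20 mM HEPES pH 8.0, 0.25% SDS, 200 mM DTT, 3% sucrose). Then I add 800 µL egg buffer, spin at 16,000 × g for 1 minute, and do five egg buffer washes.

Next comes 100 µL pronase E, at 15 mg/mL in egg buffer, at room temperature. I'll draw the suspension through a 25-gauge needle a few times a minute and put 1–2 µL under the dissecting scope every few minutes. My cue is the first rise in fragments and single cells, which look like dust at 100×. Waiting longer risks separating cells from their neighbors. That tube immediately gets 900 µL L-15 with fetal bovine serum, a 3-minute spin at 1,300 × g, two washes in the same medium, and fixative. I'll log its time.

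Before ranking anything, I'll verify that somatic nuclei stained. An unstained isolate that was still whole at 30 minutes is a failed preparation and gets no rank. For the rest, the software should divide mean germ nuclear intensity by that of the nearest somatic nucleus within one section, then average per worm. That only compares germ cells fairly if somatic levels are alike across isolates.

The time range is just one lab's experience, with no systematic test of its effect on staining. I'll plot ratios against my logged times for repeats of one isolate.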